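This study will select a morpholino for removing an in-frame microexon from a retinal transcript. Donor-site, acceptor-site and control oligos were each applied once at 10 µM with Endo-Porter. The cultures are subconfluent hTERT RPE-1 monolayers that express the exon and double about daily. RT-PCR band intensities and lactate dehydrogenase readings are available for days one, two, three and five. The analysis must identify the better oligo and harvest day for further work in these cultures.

The existing sampling window is appropriate. Early harvests can understate skipping in mature retinal organoids, where it may accumulate for weeks, possibly because oligo enters the tissue slowly and persists in nondividing cells. These cells are directly exposed and double daily, so growth will dilute the oligo and an early maximum is expected.

We will calculate 100 × skipped / (skipped + full-length) for each well and compare it with the same day's control. We will select the oligo and day with the greatest skipping and no excess lactate dehydrogenase release.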